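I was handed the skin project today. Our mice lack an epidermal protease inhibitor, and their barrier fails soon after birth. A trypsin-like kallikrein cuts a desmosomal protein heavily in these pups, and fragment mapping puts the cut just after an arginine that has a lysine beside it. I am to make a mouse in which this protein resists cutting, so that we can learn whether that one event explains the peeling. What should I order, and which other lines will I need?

I will change only that arginine, the P1 residue, to glutamine, which drops the charge and keeps similar bulk. Taking the lysine too may add little protection and could cripple the protein, giving me peeling skin for a new reason. It stays unless substantial cutting persists in tissue.

Normal abundance, localization and dimerization would not establish function, so I need otherwise normal homozygotes beside wild-type, substrate-null and protease-null mice, compared for survival, histology and water loss. Resembling the substrate null disqualifies my allele, while resembling the protease null suggests that normal cutting is needed. This default rests on one protein, so I cannot skip that comparison.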